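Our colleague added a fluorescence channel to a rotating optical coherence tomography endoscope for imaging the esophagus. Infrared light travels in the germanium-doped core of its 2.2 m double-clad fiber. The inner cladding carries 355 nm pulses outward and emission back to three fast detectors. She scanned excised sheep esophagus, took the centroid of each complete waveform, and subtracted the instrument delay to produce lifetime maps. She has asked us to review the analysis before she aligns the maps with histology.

Most people would first do as she did, then try better filters or a different fiber on finding background. Filters fail because fiber and tissue emit in the same bands, and replacement is probably unnecessary. The fiber fluoresces mainly at its launch end, likely because the core quickly absorbs ultraviolet entering it while cladding light barely crosses it.

The background is thus an early burst, with tissue emission following a round trip later. At about 10 ns per meter, her gap is 22 ns. If the burst supplies just 5% of the light, her centroids move about 1.1 ns earlier. Dim regions suffer most, which can create false contrast. She should separate the pulses in time as follows.

1. Align the ultraviolet into the inner cladding, with as little as possible entering the core.
2. Record saline and a fluorescent sample. Identify the pulse, about 22 ns after the burst, that saline lacks.
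3. Confirm that the burst fades before this pulse begins. About 1.6 m can suffice with 1.6 ns pulses and a 150 MHz amplifier, so her length is promising.
4. Start a gate in the dip, preserving the entire rising edge and five to seven lifetimes of decay. Subtract the constant baseline.
5. In each channel, measure a known dye and subtract its lifetime from its gated centroid to obtain t₀.
6. Recompute each pixel's intensity-weighted lifetime as τ = ΣtI(t)/ΣI(t) − t₀, using only the gated intensities I(t).
7. Check for a flat blank within the gate, an unsaturated burst, and lifetimes that hold steady with working distance. Then measure an independent standard.

These checks matter because the approach rests on experience with one instrument. If the blank still slopes inside the gate, she should add fiber or subtract the blank. She should also test the sheath and tip adhesive, since their fluorescence would arrive with the tissue's and survive gating.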